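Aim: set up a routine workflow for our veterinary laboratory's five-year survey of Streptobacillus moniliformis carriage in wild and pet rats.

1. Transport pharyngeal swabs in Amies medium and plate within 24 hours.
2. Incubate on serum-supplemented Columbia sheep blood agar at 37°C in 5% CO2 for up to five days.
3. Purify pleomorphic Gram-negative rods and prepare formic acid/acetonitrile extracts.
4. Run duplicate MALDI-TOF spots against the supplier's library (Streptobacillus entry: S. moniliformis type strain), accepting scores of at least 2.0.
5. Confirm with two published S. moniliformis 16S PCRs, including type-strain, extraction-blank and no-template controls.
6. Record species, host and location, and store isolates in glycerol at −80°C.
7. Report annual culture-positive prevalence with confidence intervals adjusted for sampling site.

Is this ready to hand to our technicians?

What would these technicians see if a rat carried a different Streptobacillus and no S. moniliformis at all? That is a realistic case, because rats can also carry S. notomytis and S. ratti, particularly black rats, which a wild survey may include. Both would grow as pleomorphic Gram-negative rods under these conditions.

MALDI-TOF compares abundant protein masses with whatever the library contains. With only one entry for the genus, a close relative has no correct match available. It might pass as S. moniliformis, or it might score below 2.0 and be discarded, as might an atypical true isolate. Laboratories have had mixed results on whether relatives actually pass. Duplicate spots would merely repeat either outcome. The PCRs look like independent confirmation, but they respond only to primer binding, and 16S is very similar across this genus. Assays designed before the relatives were recognised may amplify them too. The type strain and blanks show that the reactions work and are clean, without showing that they exclude neighbouring species. Any resulting errors could track host species and distort the comparison between wild and pet rats.

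I also wonder about true carriage being hidden. The organism is fastidious and can be overgrown by pharyngeal flora, but prompt plating, serum, carbon dioxide and five days of incubation are reasonable, and reporting culture-positive prevalence acknowledges imperfect recovery. Inhibition by the anticoagulant in blood culture bottles does not apply to directly plated swabs. The frozen isolates would allow later correction, though only for those retained, and only after annual figures had gone out.

I would make one change before handing this over: assign species by sequencing a more discriminating housekeeping gene, such as gyrB, against type-strain sequences from across the genus. Apply that to every Streptobacillus-like isolate, including those scoring below 2.0, so that MALDI-TOF and the PCRs serve as presumptive identification. I am fairly confident that the present workflow risks mislabelling or overlooking related species, although how often that happens will depend on which rats you sample.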